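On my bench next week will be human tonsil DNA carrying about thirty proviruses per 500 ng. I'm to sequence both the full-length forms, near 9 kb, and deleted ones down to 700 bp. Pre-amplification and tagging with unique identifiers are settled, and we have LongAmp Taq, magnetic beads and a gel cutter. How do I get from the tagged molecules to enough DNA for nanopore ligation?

I need a great many rounds of copying, in which some members of a mixture will probably outpace others. I could estimate the gap and compound it, but then the whole design would hang on a guess raised to a high power. It would also assume that the gap stays the same however often I intervene.

Trying 1.9 against 1.5 for forty cycles gives around ten thousand short products per long one. That would send me to the gel cutter, where I could lose the few full-length molecules I was hoping to protect. For a PCR broken into purified rounds, the real imbalance is nowhere near so crippling. The probable reason is that each restart supplies reagents and discards primer artifacts, although that hasn't been isolated.

I'll amplify everything together in four rounds of ten cycles, which gives sufficient DNA with 0.7–10 kb products still present. All the tagged material goes into round one with universal primers, extending at 65°C for ten minutes. Then I'll clean with 1.0× beads, elute in 30 µl and put 10 µl into fresh mix, repeating until round four is finished. I expect multiple bands, including full length.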